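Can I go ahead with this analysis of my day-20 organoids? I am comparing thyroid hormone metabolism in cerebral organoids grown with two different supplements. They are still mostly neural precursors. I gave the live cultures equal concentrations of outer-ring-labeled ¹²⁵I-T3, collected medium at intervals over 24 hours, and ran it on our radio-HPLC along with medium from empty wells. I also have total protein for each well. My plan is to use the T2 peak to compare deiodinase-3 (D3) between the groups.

The usual approach is to count product in the medium, and its weakness is that it misses anything the cells keep or destroy. That matters when you give organoids this young T4 to measure deiodinase-2. Their medium may show no T3 despite active enzyme, possibly because precursors hold on to it, so that measurement needs a sonicate with unlabeled T3 added.

You supplied T3, however, and are following T2. Young organoids do release that product, so your plan is sound.

For each run, divide the T2 counts by the total counts and subtract the corresponding fraction from your empty wells. Multiply by the total pmol T3 supplied, then divide by mg protein and hours. Do not double the answer, because D3 removes an inner-ring iodine and leaves your label on the T2. Use time points over which T2 rises linearly, and average wells to give one value per batch.

Describe the result as D3-mediated metabolism in intact organoids, since the rate also depends on how readily T3 gets into the cells.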